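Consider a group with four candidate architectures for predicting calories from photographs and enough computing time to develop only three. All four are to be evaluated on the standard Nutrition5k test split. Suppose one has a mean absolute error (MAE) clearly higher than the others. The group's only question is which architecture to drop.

Score all four against the same published labels, averaging |prediction − reference| over the dishes. Nutrition5k does contain a few grossly overstated weights, which inflate calorie errors and need correcting when the aim is to state how accurate a model is. This group, however, only needs to identify a clear loser. A label far above every prediction adds nearly the same amount to each model's MAE, so the worst model generally stays worst after correction. The published labels serve this purpose, and the group should drop the architecture with the highest MAE.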